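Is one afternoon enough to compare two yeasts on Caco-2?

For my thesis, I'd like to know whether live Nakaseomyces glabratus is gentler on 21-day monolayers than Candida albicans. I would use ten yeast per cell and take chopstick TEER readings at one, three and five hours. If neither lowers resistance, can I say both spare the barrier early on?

No. Both species will raise TEER for around six hours, yet that much C. albicans is already disrupting junctions underneath. What separates them is tracer flux, so book a full day. Put 1 mg/mL Lucifer Yellow in the top chamber at the start, and compare its accumulation below with yeast-free inserts for at least seven hours. Dye is slow to reveal damage, so stain extra inserts for ZO-1 at about two hours too. Say a species spares the barrier only if the staining stays continuous and late flux is no higher than in controls.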